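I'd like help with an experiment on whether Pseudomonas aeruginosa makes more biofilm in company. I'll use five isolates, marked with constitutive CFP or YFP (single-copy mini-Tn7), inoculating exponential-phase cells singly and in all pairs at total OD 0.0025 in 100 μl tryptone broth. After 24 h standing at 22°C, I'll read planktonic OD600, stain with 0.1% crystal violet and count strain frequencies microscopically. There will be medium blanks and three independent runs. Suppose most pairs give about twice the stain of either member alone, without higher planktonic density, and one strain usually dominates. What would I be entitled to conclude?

Let's put rough numbers on a well. We start with about 200,000 cells and need eight or nine doublings to approach OD 1. At roughly one and a half to two hours per doubling, the strains have time to become dense and interact. Each starts at half its solo inoculum, so pairs get no extra cells or nutrients. Without an interaction, we expect staining around or between the solo values, and simple takeover should give the winner's value. Twice either member exceeds both expectations.

Could the labels produce that? Single-copy expression probably costs a few percent of growth at most. Even a 3% difference over nine doublings shifts a strain ratio only about 1.2-fold. The same marked strains also supply our solo baselines, so a label would have to double attachment specifically in mixtures, which is unlikely.

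We should also ask what the dye measures. Crystal violet binds live cells, dead cells and matrix, including DNA released by lysis. These could contribute substantially if one strain kills the other, so we cannot translate twice the stain into twice the living cells. They are still attached biofilm material, however, and saturation of the reading would tend to shrink the difference.

We can conclude that mixing increases stainable biofilm in most of these pairs under these conditions, without a matching rise in planktonic density. We cannot claim cooperation or mutual benefit. Dominance by one strain fits a response to competition better, although establishing antagonism as the trigger would need a follow-up, such as exposing single strains to their partners' cell-free supernatants.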